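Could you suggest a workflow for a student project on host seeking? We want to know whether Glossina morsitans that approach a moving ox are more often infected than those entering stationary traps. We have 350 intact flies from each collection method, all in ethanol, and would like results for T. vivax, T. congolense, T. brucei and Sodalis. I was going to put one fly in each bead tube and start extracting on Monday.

Take the heads off first. Your two catches may differ in how recently they fed, and whole-fly PCR could turn that into an apparent difference in infection. Abdomens reportedly retain trypanosome DNA for up to eight days after an infected meal, while heads retain it for just 24 hours.

1. Note site, sex and wing fray, then remove each head, proboscis included, with an unused blade. Save the bodies.
2. Freeze the heads in their tubes in liquid nitrogen, crush them, and column-purify each into about 60 µL.
3. Use ITS1 PCR for trypanosomes and haemolysin PCR for Sodalis. This single extract serves all four targets, and T. brucei turns up far more often than its rarity in dissected glands suggests.
4. Check negatives with tsetse primers and sequence some positives.
5. Model each trypanosome by logistic regression on collection method, Sodalis, sex, age and site.

Those clearance times have had little validation, so compare some saved abdomens with their heads. Treat the outcome as an indicator of infection, because same-day meals can register and infections restricted to the midgut will not.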